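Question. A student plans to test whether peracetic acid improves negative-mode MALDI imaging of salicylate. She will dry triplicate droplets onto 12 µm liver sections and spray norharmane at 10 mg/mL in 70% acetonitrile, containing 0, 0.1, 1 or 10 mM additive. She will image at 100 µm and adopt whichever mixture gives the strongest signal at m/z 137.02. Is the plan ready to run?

Model answer. The plan seeks a best dose by tenfold jumps. When an ingredient helps a process but also disturbs the structure being formed, output can rise and fall again within a single jump. Microgels cured from flowing droplets suffer such a disturbance: they need initiator powder to set, but a generous loading gives irregular sizes, probably because its surfactant upsets droplet formation.

Here the structure is the coat of matrix crystals. Where the benefit lies has to be learned by experiment, and the limited evidence puts it near 5 mM, where signal roughly doubles and crystals are finest. At 1 mM little changes, while 10 mM is worse than plain matrix, probably in part because crystals grow large and uneven. The student would see no convincing gain and discard a useful additive.

She should instead compare plain matrix with 2, 3.5, 5 and 7 mM, keeping her triplicate droplets and dividing each mean intensity by the control's. She should also examine the crystals under polarized light on the liver itself, since they form differently on glass. The concentration to adopt gives a fine, even coat and a gain beyond replicate scatter, with ties going to the lower dose.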